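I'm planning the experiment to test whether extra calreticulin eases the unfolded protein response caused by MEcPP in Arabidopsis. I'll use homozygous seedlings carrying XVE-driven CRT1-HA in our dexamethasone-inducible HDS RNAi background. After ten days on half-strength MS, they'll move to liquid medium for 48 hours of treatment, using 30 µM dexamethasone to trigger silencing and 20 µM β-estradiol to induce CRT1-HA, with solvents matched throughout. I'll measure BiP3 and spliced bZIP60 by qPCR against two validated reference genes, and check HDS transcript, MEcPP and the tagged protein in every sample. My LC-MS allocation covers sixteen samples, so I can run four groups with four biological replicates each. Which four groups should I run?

The result you're hoping for is a fall in BiP3 and spliced bZIP60 when you add estradiol, so the groups need to tell us whether calreticulin caused that fall. Both transcripts would also drop if estradiol weakened the silencing or reduced MEcPP production. You're measuring HDS and MEcPP in every sample, so you'd see that, and your matched solvents and HA blot cover vehicle effects and failed induction.

What those checks would miss is estradiol acting further downstream. Two days in 20 µM of a hydrophobic steroid could alter membranes or stress signalling, and IRE1, which splices bZIP60, sits in the ER membrane. Since BiP3 is largely a target of bZIP60, the two markers could fall together with MEcPP still high and CRT1-HA nicely expressed. I don't think that's the likeliest outcome, but it would look exactly like rescue.

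The natural design is solvent, dexamethasone, estradiol and both, all in your CRT1-HA line. The trouble is that every seedling given estradiol also makes extra calreticulin. The estradiol-only group hardly helps, because BiP3 and spliced bZIP60 are already near the floor in unstressed seedlings, leaving little to suppress. You need to see what estradiol does to an active response in plants that can't make CRT1-HA, and your parental RNAi line gives you that. It won't control for activated XVE itself, but that worries me less, since a general disturbance of transcription would probably show in your reference genes.

The price is giving up an unsilenced group on the LC-MS. I'm comfortable with that, because the metabolite comparison you most need is whether MEcPP stays equally high with and without estradiol.

So run the CRT1-HA line with dexamethasone, the CRT1-HA line with both inducers, the parental line with dexamethasone, and the parental line with both. Grow solvent-only seedlings of each line alongside for qPCR alone, to confirm that the response was induced. If estradiol lowers the markers clearly more in the CRT1-HA line than in the parent, with MEcPP holding steady, I'd be fairly confident that calreticulin is easing the response.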